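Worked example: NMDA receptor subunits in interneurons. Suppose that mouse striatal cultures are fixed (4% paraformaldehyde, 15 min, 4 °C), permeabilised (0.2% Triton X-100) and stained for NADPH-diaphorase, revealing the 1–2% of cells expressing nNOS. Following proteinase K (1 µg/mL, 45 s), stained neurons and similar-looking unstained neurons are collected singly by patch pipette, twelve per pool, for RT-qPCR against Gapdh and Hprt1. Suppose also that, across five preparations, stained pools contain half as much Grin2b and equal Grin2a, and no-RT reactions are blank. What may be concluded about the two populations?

Let's follow a Grin2b transcript from cell to Ct. Fixation crosslinks it in place, Triton may let some escape, and brief proteinase K treatment loosens the cell for collection. Recovery will be incomplete, but both populations share these steps in the same dish.

Staining is where they differ, because only nNOS cells fill with insoluble formazan. Could that trap RNA or inhibit the enzymes? It could lower yield, but a general loss cancels against Gapdh and Hprt1. To create our result, it would have to delay Grin2b by a whole extra cycle while leaving Grin2a, another long and modestly expressed message, in step with the references. With short amplicons of similar efficiency, that is less likely than a real difference. Comparable raw reference Cts and parallel dilution curves would add reassurance.

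The pipette then takes the soma, leaving most processes behind and perhaps bringing some neighbouring material. Dark cells are easy to recognise even when rare, and an occasional wrong neuron among twelve would shrink the difference. Glial RNA could inflate the references, but it would need to supply about half their signal, selectively in stained pools, and should pull Grin2a down too. Finally, the nucleus brings genomic DNA, which the blank no-RT reactions exclude as a source of signal.

We may reasonably conclude that nNOS neuron somata in these cultures contain about half as much Grin2b mRNA, relative to the reference genes, as similar-looking unstained neurons, with no detected difference in Grin2a. Their Grin2b to Grin2a transcript ratio is therefore roughly halved. That is consistent with a smaller GluN2B contribution to their receptors, but translation, assembly and trafficking lie downstream, so a claim about surface receptors would need protein measurements or a functional test such as ifenprodil sensitivity.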